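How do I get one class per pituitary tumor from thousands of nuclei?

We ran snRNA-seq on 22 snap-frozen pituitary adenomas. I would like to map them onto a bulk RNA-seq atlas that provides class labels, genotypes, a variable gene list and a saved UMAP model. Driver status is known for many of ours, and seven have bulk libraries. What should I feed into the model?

Give it one profile per adenoma, made by summing raw counts from neoplastic nuclei only. Recognize these through markers supported by inferred copy-number changes, and leave out entrapped normal gland, supporting cells, stroma and leukocytes.

Keeping everything sounds closer to the atlas, but a cell type's share of recovered nuclei need not equal its share of tissue RNA. A fragment containing plenty of normal pituitary may land beside atlas samples with similar contamination, whatever its true class.

After summing, quantile-normalize to the atlas's log values. For each gene, average the difference between observed expression and the atlas expectation for that genotype across your genotyped tumors, then subtract this offset from all your profiles. Restrict to the supplied genes, apply the atlas centering, and project without refitting the UMAP. Nearby labeled samples give the class.

Reports from different labs do not all agree, and pituitary tumors may behave differently. Process an all-nuclei version separately and ask which puts your seven paired tumors closer to their bulk counterparts.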